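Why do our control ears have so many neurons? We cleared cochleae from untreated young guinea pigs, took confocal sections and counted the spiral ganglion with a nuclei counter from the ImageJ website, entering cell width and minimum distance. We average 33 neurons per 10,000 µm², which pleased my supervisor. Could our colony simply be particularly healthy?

Most people would first remeasure the cells and adjust the width, but a perfect size setting can still leave you overcounting. Your counter sounds like ITCN, which exists in two versions. The ImageJ website's copy reportedly has no threshold setting and operates at 0.0, finding roughly 60% more neurons than a person would. Unimplanted guinea pigs should average around 20 per 10,000 µm² with this approach, so any mean above 30 calls for a software check.

Open the dialog. If it is ITCN and the threshold box is missing, recount with the UC Santa Barbara version at 0.1. If recounting is impossible, multiply by 0.63, which turns your 33 into about 21, an ordinary value.

That conversion is approximate, has limited support and is unreliable for single sections. Test it by having a colleague count some of the same outlines from every turn without seeing your numbers. Divide their total by the software's total and use that factor instead. Give the source, threshold and correction when you publish.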